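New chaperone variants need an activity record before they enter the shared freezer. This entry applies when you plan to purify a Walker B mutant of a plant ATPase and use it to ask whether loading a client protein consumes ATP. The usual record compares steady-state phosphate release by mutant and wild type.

1. Count total ADP in denatured, timed samples of excess enzyme with alpha-labelled ATP, because phosphate release can miss one cleavage. Retained products are the leading explanation for "dead" RIOK1 D324A sticking to ribosomal subunits, ahead of very slow cleavage or altered contacts.
2. Compare wild type, mutant and a non-binding control, with and without client, to reveal background and client dependence. Track free phosphate too.
3. If mutant ADP exceeds the control, record the variant as able to split ATP, and next try loading with buffer, ATP and non-hydrolysable AMP-PNP.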